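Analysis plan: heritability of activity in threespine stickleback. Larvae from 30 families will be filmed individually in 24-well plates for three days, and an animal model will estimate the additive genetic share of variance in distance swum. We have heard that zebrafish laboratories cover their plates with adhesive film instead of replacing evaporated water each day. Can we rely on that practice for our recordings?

Before recording any study families, we will divide a spare clutch between sealed wells and open wells refilled daily, and film both together for the full three days. Sealed wells will be covered with optical adhesive film and receive no water. We will compare survival, third-day activity and day/night contrast, and count the wells excluded for trapped bubbles.

Keeping plates open has its own cost. Zebrafish larvae in refilled wells behave less robustly and fade sooner than sealed ones, plausibly from the repeated concentration and dilution of salts. A similar decline in stickleback could distort the variance we want to partition. Film gives usable zebrafish recordings from day 4 through day 7 after fertilization, though that falls short of guaranteeing better data, and stickleback may need more oxygen than a sealed well supplies.

If sealed larvae do at least as well and exclusions leave enough offspring per family, we will seal every plate, load spares and omit wells with bubbles from the model. Otherwise, we will test a second film or record all families in open, refilled wells.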